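Why would a protein ignore its own ligand? Binding usually raises a protein's melting temperature, yet a purified solute binding protein may show no rise. It probably still carries ligand from the cells that made it, and repeated dialysis can restore the response.

Similarly, maltose-binding protein should close around maltose, but when purified from mammalian cells it can arrive shut, probably around a host molecule. In both cases, the untreated sample seems to have been treated already.

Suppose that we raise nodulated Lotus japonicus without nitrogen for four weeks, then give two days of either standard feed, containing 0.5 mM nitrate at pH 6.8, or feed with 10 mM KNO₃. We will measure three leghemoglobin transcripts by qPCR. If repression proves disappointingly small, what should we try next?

Look first at the control, which receives some of the substance under test. Whatever response that amount provokes disappears from the comparison. Standard feed corresponds to the host's ligand, and lowered transcripts to the occupied protein, so we could wrongly call these genes insensitive. Nothing needs stripping here, however, because we supply the background ourselves.

Although 0.5 mM nitrate permits nodulation, two days of it lowers leghemoglobin transcripts by roughly one-third to three-fifths. If it halves a transcript, a true eightfold repression appears fourfold. Before raising the dose, therefore, repeat with controls kept nitrate-free from inoculation to harvest. Give 0.5 and 10 mM as separate two-day treatments, include a matching KCl group, and report each gene against zero nitrate.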